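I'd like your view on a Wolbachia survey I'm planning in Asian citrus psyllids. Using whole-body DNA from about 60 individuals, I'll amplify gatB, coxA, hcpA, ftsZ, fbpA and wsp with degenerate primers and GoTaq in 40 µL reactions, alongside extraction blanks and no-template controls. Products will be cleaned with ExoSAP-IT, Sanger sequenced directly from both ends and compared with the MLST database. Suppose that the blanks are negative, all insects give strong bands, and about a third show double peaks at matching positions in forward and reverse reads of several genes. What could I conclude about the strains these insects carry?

Direct Sanger sequencing reads the whole population of molecules in a PCR product. Each of these markers normally has one copy per Wolbachia genome, so a single strain gives one peak at each position. A clear second peak appears when a substantial share of the molecules, roughly 15 to 20% or more, carries another base.

GoTaq lacks proofreading, but its errors are scattered across positions, each in a tiny fraction of the product. To be visible, an error would have to arise in the first cycles from just a few templates. That is implausible with strong amplification from whole insects, particularly across several separately amplified genes. Sequencing noise would not recur at matching positions in both directions, and your negative blanks argue against reagent contamination.

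You could therefore conclude that all the sampled insects are Wolbachia-positive and that **about a third are most likely co-infected with at least two strains**. The others carry one detectable strain, although a rare second strain could go unseen, so a third is a minimum estimate of co-infection.

For insects with clean traces, assign alleles and sequence types from the five MLST genes, using wsp as an additional marker. Mixed traces do not tell you which bases or alleles belong together. To identify those strains, clone the products or use allele-specific primers, then compare the alleles with the profiles from singly infected insects, treating the inferred combinations as provisional.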